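A microscopist choosing the famously photostable voltage indicator Archon1 would expect a steady baseline. Yet recordings from lamp-lit brain slices can fade by several percent within seconds, possibly because the tissue's own fluorescence is bleaching. Knowing how a molecule behaves does not tell you how the whole sample's signal will behave.

Exercise.

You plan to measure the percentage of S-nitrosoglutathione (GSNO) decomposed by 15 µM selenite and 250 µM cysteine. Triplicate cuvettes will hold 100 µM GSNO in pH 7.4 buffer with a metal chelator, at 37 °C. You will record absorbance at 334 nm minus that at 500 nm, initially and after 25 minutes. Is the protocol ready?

Solution. The protocol treats the background as fixed, although any drift in it will be scored as a change in the target. GSNO corresponds to the indicator, and secondary products to the tissue. This background, however, happens to grow, so decomposition will be underestimated.

Expect GSNO to vanish within about five minutes, followed by a rebound that survives the 500 nm correction and can suggest only half has reacted. The microscopist can subtract an unstimulated recording, but you cannot safely subtract a GSNO-free blank, since GSNO may alter product formation.

Replace the endpoint with spectra at 30-second intervals. From the corrected trace, report (A_start − A_min)/A_start as a lower bound, give the time of the minimum, and check that the 334 nm band is gone.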